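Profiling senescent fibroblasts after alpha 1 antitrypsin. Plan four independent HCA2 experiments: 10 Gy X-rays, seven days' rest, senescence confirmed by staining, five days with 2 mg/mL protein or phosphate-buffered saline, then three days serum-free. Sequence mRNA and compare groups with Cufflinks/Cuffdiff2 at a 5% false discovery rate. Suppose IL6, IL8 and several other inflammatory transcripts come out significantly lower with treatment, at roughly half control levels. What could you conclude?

I'm measuring each transcript's share of the sequenced mRNA, so I first ask what else could halve that share. If treatment let non-senescent cells take over, inflammatory messages would be diluted, but those cells would have to supply about half the RNA. After 10 Gy, confirmed senescence and three serum-free days, that seems unlikely. Proliferation transcripts such as MKI67 would also expose it.

Could the software create the result? Cuffdiff2 estimates variance differently from other packages, so borderline genes may enter or leave the list. But IL6 and IL8 are usually abundant in senescent fibroblasts, and their gene-level counts are straightforward. A false halving would need a roughly twofold normalisation error, which would shift unrelated genes too. If the protein did nothing, I would expect ratios scattered around one across four experiments, with no coordinated inflammatory decline.

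I also consider that saline doesn't match the added protein or its impurities. However, the obvious contaminant, endotoxin, would tend to raise these transcripts, and a bulk protein effect would have to be both selective and persistent through three days of washout. That seems a less likely explanation.

I would conclude that alpha 1 antitrypsin treatment lowers the mRNA levels of several inflammatory components of the senescence-associated secretory phenotype by about half in irradiated HCA2 cells, with the effect evident three days after withdrawal. That supports partial suppression of the inflammatory programme. It doesn't establish reduced cytokine secretion, reversal of senescence or dependence on protease inhibition.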